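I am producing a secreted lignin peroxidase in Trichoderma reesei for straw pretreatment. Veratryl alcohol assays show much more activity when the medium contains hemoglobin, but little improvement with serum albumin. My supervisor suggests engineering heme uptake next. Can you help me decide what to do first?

First try autoclaved soy protein at 5 g/L and skim milk at 7.5 g/L. With manganese peroxidase in Aspergillus niger, even ΔprtT strains, these heme-free supplements can equal hemoglobin where albumin and hemin fall short. Your albumin control therefore cannot establish heme limitation.

The evidence is mixed and may not transfer to Trichoderma, so measure daily for four days. Calculate (supplemented − plain)/(hemoglobin − plain) at matched times and protein doses. Values approaching one make added heme unnecessary. Prioritize heme supply only if fresh hemin helps, alone or with protein.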